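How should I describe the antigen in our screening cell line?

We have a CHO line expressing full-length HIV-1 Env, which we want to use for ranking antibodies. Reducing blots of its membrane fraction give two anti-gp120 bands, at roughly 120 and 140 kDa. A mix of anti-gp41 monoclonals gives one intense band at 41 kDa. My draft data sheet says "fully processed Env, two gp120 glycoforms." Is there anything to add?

Probe a duplicate blot with an antibody to the gp41 membrane-proximal external region (MPER), such as 2F5 at 2 µg/ml. Confirm that your Env carries the epitope, and include parental CHO membranes and known gp160. Even faint specific staining confined to the upper band supports uncleaved precursor. A blank counts only if a comparable load of gp160 shows up.

Your mix cannot settle this, because pooled antibodies can stain free gp41 intensely while missing gp160, which can migrate near 140 kDa. The evidence for that is narrow, so test it in your line.

For support, digest denatured, reduced membranes completely with PNGase F, not Endo H, and probe for gp120. Glycoforms converge near 60 kDa, whereas precursor leaves another product near 90 kDa. The lectin GNA, at 2 µg/ml, should favor a mannose-rich precursor.

Meanwhile, write "gp120 and putative uncleaved gp160." If the checks agree, approximate cleavage as lower/(lower + upper) from unsaturated, background-subtracted anti-gp120 signals. Equal bands would mean only about half is processed. That figure includes Env on internal membranes.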